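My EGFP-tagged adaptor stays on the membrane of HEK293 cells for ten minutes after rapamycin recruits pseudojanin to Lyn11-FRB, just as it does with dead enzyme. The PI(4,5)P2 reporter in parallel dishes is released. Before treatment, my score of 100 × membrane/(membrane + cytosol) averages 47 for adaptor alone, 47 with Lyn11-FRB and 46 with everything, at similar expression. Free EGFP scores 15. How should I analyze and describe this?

A quick claim that the adaptor never needs PI(4,5)P2 would overreach, because you tested retention over minutes. That narrower result is sound. These experiments can mislead when the anchor lowers starting localization, leaving little to release, but your adaptor scores essentially the same with and without it, far above EGFP.

Go ahead and normalize each cell to its pretreatment score, then compare active with dead enzyme. Full release would leave 100 × 15/46, about a third, which you would readily see. Report that acute depletion did not detectably release the adaptor.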